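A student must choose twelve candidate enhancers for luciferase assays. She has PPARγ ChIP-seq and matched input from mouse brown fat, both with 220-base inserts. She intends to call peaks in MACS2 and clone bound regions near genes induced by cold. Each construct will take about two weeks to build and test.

Question 1. Why might a single run with input send her after unbound DNA?

Answer. MACS2 then relies on the input for local background. Wherever thin or irregular input falls below the true ChIP background, ordinary fluctuations can become significant. Such calls can swell a list severalfold and dominate her candidates.

Question 2. What should she do before ordering primers?

Answer. She should make two lists using `--nomodel --extsize 220 -q 0.05`, one with input and one without, and filter both against the blacklist. After comparing counts, and repeating at `-q 0.01` to expose borderline calls, she should assess shared and unique peaks separately. The tests are summit height relative to neighboring ChIP coverage, and PPAR motif frequency relative to matched random DNA.

Question 3. Which list should supply her twelve regions?

Answer. If input mainly contributes flat peaks lacking motifs, she should use the no-control list, rejecting obvious input pileups. If it contributes convincing peaks or mainly eliminates artifacts, she should keep it. Known targets such as Fabp4 should survive. Evidence is too limited to favor either choice without looking.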